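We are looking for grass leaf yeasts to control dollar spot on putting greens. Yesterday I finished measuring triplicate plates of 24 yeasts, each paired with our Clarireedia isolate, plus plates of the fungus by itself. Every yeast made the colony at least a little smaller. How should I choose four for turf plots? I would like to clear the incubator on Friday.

Smaller colonies arise from competition, temporary suppression or lethal damage, and diameter cannot separate these, so keep your plates. Subculture equal, yeast-free plugs from the same position in every fungal colony, controls included. Once controls grow well, express each plug's outgrowth as a percentage of theirs. No outgrowth suggests killing, provided no yeast emerges. Repeat with another Clarireedia strain, which may survive differently, and an inactive yeast to show what mere company does. Prioritize yeasts that cut recovery and beat that baseline, but include a strong reversible inhibitor, since killers are not proven to protect better.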